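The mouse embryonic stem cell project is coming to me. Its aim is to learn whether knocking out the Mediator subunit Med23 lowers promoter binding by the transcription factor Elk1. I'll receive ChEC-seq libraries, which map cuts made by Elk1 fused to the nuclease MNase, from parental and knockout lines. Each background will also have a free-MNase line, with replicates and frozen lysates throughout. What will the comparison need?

Ordinarily I'd divide fusion by matched control, but that turns any change peculiar to the control into apparent binding change. In budding yeast, Med16 deletion raises the signal of free MNase driven by the MED8 promoter. I can't assume mouse cells do likewise, but if they do, I could report a false loss.

So I'll compare depth-scaled controls in my promoter windows and blot for the fusion. If both are stable, ordinary division stands. If fusion abundance differs, I'll try rapid Med23 depletion and recheck both.

If just the control differs, my first thing to try is an additional ratio within each library: log2 of signal in the 500 bp upstream of each start over the 500 bp centered on each transcript end. Elk1 must avoid those ends, and their accessibility mustn't change selectively. Control ratios must be low and similar, with the parental fusion well above them.

My labmate asks, "What's behind the yeast effect, and would it change your plan?" Those mutants hold extra free MNase, a plausible cause. Opener chromatin might contribute too, and division would correct for that if the fusion were equally affected. The cause thus bears on which ratio is better, so I'll report gene-set changes found by both and take disagreements to chromatin immunoprecipitation.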